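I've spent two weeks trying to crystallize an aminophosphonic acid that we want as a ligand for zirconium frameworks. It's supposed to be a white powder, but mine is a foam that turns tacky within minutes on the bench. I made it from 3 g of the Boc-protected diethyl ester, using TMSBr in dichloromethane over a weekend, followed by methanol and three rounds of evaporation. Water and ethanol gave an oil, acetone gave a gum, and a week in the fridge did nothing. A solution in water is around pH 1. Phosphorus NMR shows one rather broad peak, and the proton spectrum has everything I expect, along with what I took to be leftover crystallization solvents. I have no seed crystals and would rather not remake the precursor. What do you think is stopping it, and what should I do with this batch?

You most likely have the hydrobromide, with some excess HBr. That explains the pH and the hygroscopic foam, whereas the white powder is usually the zwitterion. A heavy precipitate with silver nitrate in dilute nitric acid would support this.

First, recheck those solvent peaks, because an ethylated impurity could also hinder crystallization. In D2O, ethanol's CH2 is at 3.65 ppm. A phosphorus-coupled multiplet near 3.9 to 4.1 suggests monoester, while a quartet near 3.1 suggests N-ethylation by ethyl bromide generated over the weekend. Both give M+28, and a broad phosphorus peak could hide either.

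If it is just solvent, dissolve 100 mg in 1 to 2 mL of ethanol with minimal water. Add 5 to 10 equivalents of propylene oxide in the cold, using a hood because it is a volatile carcinogen. Stir for a few hours, filter, wash with ethanol and recrystallize from water and ethanol. Use that solid to seed the rest.

If it still oils, load it onto Dowex 50 in the acid form, wash out the bromide with water, and elute with more water, then dilute ammonia if needed. Keep every fraction. Ammonia fractions need evaporating and adjusting to the isoelectric point.

Monoester can be finished in refluxing 6 M HCl if your ligand tolerates it. N-ethyl material must be separated by recrystallization or ion exchange.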